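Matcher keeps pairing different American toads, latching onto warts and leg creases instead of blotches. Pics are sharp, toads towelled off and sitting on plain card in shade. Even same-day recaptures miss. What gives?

Most likely it is matching shadows, which warts and creases cast even on dried, shaded toads. Keypoint matchers favour small, crisp features, so these swamp the blotches and then shift with pose and lighting. Try these in order, editing only copies.

1. Photograph toads briefly submerged in shallow, clean water, shaded and without flash, to suppress gloss and shadows. Have a helper gently draw the hind legs back by the ankles, leaving them slightly bent, to expose their markings consistently. Puffed or hunched toads distort the pattern, so let them settle and take three shots from directly overhead. Very warty skin may benefit less, so test before switching.

2. For existing sitting photos, mask everything but the back, from behind the eyes to the vent, and rotate all images head up. This removes the leg creases.

3. Suppress remaining wart texture. Resize to a common body length of about 600 pixels, then try Gaussian blurs with a sigma of 2, 4 and 6 pixels, until warts fade but blotches remain. Skip sharpening.

Test each change on about 20 known same-day pairs mixed with other toads, counting how often the true partner ranks in the top five. Whichever step lifts that count identifies your problem. Process the catalogue identically and rebuild any cached features, or you will still be matching against the old warts.

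If that fails, try I3S Classic or Spot, where you mark the blotches yourself, or sort by sex and size and match by eye.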